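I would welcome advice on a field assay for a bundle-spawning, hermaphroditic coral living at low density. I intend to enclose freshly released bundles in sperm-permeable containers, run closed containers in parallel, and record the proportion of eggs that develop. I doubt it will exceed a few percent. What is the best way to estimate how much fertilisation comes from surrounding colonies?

The standard calculation is permeable minus closed, and its weakness is the assumption that closed containers capture all the selfing. In sparsely spawning Platygyra daedalea they can miss it, so the entire remainder may be selfed. The explanation is uncertain, and so is the extent of the problem in other corals, but at your expected rate you should check by genotyping.

Keep donors separate and sample tissue from them and their gravid neighbours. Count at three and six hours. Isolate embryos near the four-cell stage, including slow ones, and rear them for at least 36 hours. Genotype adults and larvae at about 650 filtered SNPs, then run CERVUS (95% confidence) and COLONY with selfing allowed and mothers among the possible fathers.

Your estimate is the proportion of eggs fertilised multiplied by the proportion of genotyped larvae fathered by another colony. It rests on sequenced survivors, so state how many there were and from how many mothers. Where genotyping is out of reach, give total fertilisation as a ceiling and say plainly that selfing could explain all of it.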